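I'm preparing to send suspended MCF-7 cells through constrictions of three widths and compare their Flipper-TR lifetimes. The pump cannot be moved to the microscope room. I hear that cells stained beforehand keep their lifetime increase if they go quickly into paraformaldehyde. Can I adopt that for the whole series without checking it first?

Run one small check first, though you have good reason to expect success. In suspended MCF-7 cells, fixing about a minute after compression gives lifetimes roughly a tenth longer than fixed controls, presumably a record of tension at that point. Delay another ten minutes and the difference disappears.

Put stained cells into normal and half-strength PBS, then read half of each live while fixing the rest. If half-strength comes out higher in both, go ahead: fix each outflow at one minute in 4% paraformaldehyde for 15 minutes, treating uncompressed controls exactly alike.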